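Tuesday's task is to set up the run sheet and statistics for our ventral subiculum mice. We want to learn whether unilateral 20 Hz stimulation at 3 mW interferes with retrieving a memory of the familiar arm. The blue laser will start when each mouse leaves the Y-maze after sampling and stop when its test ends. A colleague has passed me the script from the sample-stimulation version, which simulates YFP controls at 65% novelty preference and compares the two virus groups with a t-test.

Run as it stands, this script could have me announcing "no group difference, retrieval spared" when neither group showed any memory. YFP mice that tolerate light while sampling can lose their whole preference when it covers the delay and test. Our low power does not rule that out, since the suspected problem is seeing the flashes.

So I cannot carry 65% over. I will simulate 50–55% instead. The largest expected deficit shrinks from fifteen points to five or none, meaning nine times the mice at best.

This is not firmly established, so a pilot goes at the top of the run sheet. After masking the connectors and habituating to flashes outside the maze, I will give tethered YFP mice no light, sampling light and delay-through-test light in counterbalanced sessions weeks apart. The last condition must clearly exceed 50%, and it will supply my mean and SD. Otherwise we redesign.

I am also adding a test of controls against 50%, per schedule, ahead of the group comparison. If both groups are at chance, I will write that the assay failed.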